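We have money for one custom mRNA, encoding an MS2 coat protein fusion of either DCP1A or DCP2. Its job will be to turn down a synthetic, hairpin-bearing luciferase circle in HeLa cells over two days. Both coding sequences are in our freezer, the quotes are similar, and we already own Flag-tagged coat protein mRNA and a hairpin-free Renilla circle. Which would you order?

Your candidates belong to one complex, which invites you either to treat them as equivalent or to favour the one that does the cutting. Neither shortcut holds for tethering. An anchored subunit probably works through whatever it recruits, so neighbours can behave quite differently, and the catalytic one has no special claim.

In your pair, DCP2 is the decapping enzyme and DCP1A its helper. Buy the enzyme and you may well see nothing, blame the missing cap, and write off the whole pathway.

Order DCP1A. That choice comes from measurement and couldn't have been deduced. Tethered DCP1A can reduce protein from a capless synthetic circle by over 90%, while DCP2 doesn't repress in plasmid assays. The deadenylase CNOT7 is similarly strong and represses even with its active site disabled, so it would be my reserve. Have the mRNA capped and tailed, and use 75 ng per well of a 96-well plate with 12.5 ng of each circle. At 48 hours, check whether firefly/Renilla has fallen about tenfold or more against your Flag fusion, with raw Renilla steady.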